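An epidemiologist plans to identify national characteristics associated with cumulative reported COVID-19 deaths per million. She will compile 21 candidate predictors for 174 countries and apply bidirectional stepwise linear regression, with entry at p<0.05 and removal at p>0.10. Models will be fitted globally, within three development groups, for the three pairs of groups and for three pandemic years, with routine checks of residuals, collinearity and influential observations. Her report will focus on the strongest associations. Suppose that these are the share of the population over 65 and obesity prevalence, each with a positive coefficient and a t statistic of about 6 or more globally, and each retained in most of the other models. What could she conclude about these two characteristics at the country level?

A death enters this analysis only after an infection proves fatal, is attributed to COVID-19, is registered and is divided by a population estimate. Deaths are lost at attribution and registration, especially in poorer countries, which also tend to be younger and often less obese. This could inflate both coefficients appreciably. However, the stated outcome is reported mortality, so it limits interpretation without invalidating the association. Persistence within development groups would also argue against a simple contrast between rich and poor countries.

The rates then pass through stepwise selection, where 21 predictors across ten models offer roughly 210 opportunities for chance findings. Several marginal results could well be spurious. A t statistic of 6 with this sample, however, corresponds to a p value of roughly 10⁻⁸. Even multiplied by a thousand comparisons, that remains about 10⁻⁵. Selection exaggerates coefficients and narrows intervals, but cannot plausibly create signals this strong. Retention in other models shows stability, although overlapping data make this less than independent replication.

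Finally, national averaging leaves behind who actually died, and selection may discard correlated characteristics whose influence the retained variables absorb. The coefficients therefore cannot be read as individual risks or causal effects.

Provided the planned diagnostics are satisfactory, she can conclude that countries with older populations and higher obesity prevalence had higher reported COVID-19 deaths per million, with each association holding after adjustment for the other retained predictors. These are robust country-level associations that multiple testing is very unlikely to explain, although their exact sizes are less secure.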